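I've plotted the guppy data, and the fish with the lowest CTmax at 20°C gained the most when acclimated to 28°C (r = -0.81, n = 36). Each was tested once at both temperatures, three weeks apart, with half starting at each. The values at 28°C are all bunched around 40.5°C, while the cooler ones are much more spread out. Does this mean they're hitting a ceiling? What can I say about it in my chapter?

Possibly, but that correlation can't show it. Gain is the 28°C value minus the 20°C value, so noise alone creates a negative relationship (about -0.71 for unrelated measurements with equal variances).

The bunching is better evidence, but check for an order effect at each temperature. Fish tested warm first may retain some heat tolerance after three weeks at 20°C, widening the spread there and shrinking their apparent gain. Within each order group, compare the paired variances with a Pitman-Morgan test and adjust for regression to the mean using Kelly and Price's method. Retesting fish at each temperature would show whether the endpoint is simply noisier at 20°C.

If the variance difference holds in both groups, you could write: "CTmax converged near 40.5°C after warm acclimation, consistent with an upper limit, although single measurements cannot separate individual plasticity from measurement error." Claiming a ceiling outright would need a warmer acclimation group, say 31°C, showing little further gain.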